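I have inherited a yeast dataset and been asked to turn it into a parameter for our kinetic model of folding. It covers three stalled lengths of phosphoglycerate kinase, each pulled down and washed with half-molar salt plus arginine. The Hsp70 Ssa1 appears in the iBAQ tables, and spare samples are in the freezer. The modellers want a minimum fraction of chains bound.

I can't call this a minimum yet. That wash could strip the 40S and uncover ribosomal segments that Ssa1 binds. The evidence for this is thin and comes from human ribosomes, so I need to check ours.

I'll divide each iBAQ by the large-subunit mean, look for 40S loss and eIF6 recovery, and compare Ssa1 across lengths. Then I'll crosslink the spares and search against everything present. If Ssa1 stays level and links only to the ribosome, while the kinase links elsewhere, I'll label it probable background and keep it out of the model.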